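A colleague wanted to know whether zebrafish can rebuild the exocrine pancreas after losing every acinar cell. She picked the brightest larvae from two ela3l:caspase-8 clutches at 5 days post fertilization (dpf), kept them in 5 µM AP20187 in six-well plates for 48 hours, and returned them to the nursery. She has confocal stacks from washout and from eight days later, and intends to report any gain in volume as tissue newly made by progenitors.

These stacks cannot support that claim, chiefly because treatment began too early. Acinar tissue proliferates rapidly until about 7 dpf, however bright the reporter. Her schedule can be expected to spare roughly a twentieth of it, probably immature cells that express the caspase only later. That remnant soon divides. By day 8, both partial and complete ablations reach about a quarter of normal volume, so her endpoint cannot separate them.

She should repeat the same dose at 7–9 dpf. Larvae should be fixed at washout and every second day through day 8, each group after 48 hours in EdU, with volumes divided by those of untreated siblings of the same age. Days 2–4 are decisive: a nuclear reporter should show virtually no acinar cells, with or without EdU, and ela3l and trypsin transcripts should be down. Frequent labeled cells would call for a still later start.

Recovery should then follow a pause of about four days. Carboxypeptidase A staining will reveal the few spared ela3l-negative cells, but proving that they rebuild the organ requires permanent lineage tracing.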